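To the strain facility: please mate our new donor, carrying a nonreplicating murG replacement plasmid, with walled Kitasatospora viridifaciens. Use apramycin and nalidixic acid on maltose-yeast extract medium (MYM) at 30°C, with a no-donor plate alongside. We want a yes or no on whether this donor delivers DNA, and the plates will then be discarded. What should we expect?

Your request resembles one that we would normally redirect, because some mutants cannot be isolated on a medium that suits them well later. Cells losing murG are an example. For unexplained reasons, they are recovered on high-sucrose agar and not on MYM, where they subsequently grow normally.

Any true deletions may well be lost from your plates, but that would matter only if your answer depended on them. A single crossover in a flanking region confers resistance while leaving murG in place, and such colonies demonstrate delivery just as well.

If the donor works, expect resistant colonies that still carry murG, with none on the no-donor plate. We will run the test on MYM as requested and report whether exconjugants appear.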